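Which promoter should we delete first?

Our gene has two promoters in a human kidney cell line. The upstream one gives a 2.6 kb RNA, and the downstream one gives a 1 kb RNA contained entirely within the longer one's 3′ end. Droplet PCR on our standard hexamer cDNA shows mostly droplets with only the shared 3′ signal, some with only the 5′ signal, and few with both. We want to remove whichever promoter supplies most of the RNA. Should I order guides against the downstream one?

Hold that order. Hexamers scatter one long RNA across several cDNAs, so your apparent short-form majority could be artificial.

Remake the cDNA from undegraded RNA using SuperScript IV and a single gene-specific primer just beyond the shared amplicon. This can keep regions connected over nearly 3 kb. Dilute until over 80% of droplets are empty, then compare double positives (long) with 3′-only droplets (short).

False fragments remain possible, even with one-step kits, and labs' experiences differ without explanation. Confirm that a long RNA of known integrity reads correctly before choosing your promoter.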